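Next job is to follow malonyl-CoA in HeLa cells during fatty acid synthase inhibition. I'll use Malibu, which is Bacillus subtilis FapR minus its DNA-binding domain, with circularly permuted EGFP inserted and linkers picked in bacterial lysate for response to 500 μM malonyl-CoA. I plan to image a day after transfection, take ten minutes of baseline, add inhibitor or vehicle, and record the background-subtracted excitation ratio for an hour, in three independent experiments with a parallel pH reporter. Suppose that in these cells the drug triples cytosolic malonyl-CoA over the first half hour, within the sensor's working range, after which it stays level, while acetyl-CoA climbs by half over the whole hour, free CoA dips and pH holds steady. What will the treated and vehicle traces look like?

If I imagine getting a misleading trace despite a flat vehicle and steady pH, the first step I would revisit is the linker screen. Selecting for a response to malonyl-CoA doesn't select against related molecules, so could the sensor also follow acetyl-CoA or free CoA? Neither control would reveal that. However, recognition comes from FapR's binding pocket, where an arginine engages the terminal carboxylate of the malonyl group. Acetyl-CoA and free CoA lack that carboxylate, and changing linkers should mainly alter how binding is coupled to fluorescence. To distort the trace, a 50% rise in a poor ligand would have to rival a tripling of the preferred one. Even allowing for acetyl-CoA being more abundant, I think that is unlikely. It would show up as continued drift during the second half hour.

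I also wonder whether the sensor could lag behind the metabolite or soak it up. Binding should equilibrate much faster than a thirty-minute rise, and the bound pool is continually replenished by acetyl-CoA carboxylase. Very bright cells might respond a little more slowly, but I wouldn't expect a different overall shape. The high concentration used in screening could have selected a sensor too insensitive for cells, but you have specified that the change falls within its working range.

I therefore expect both traces to be level during the ten-minute baseline, with the vehicle remaining essentially flat afterwards. In treated cells, the excitation ratio, expressed as roughly 488 nm over 380 to 405 nm, should rise during the first half hour and then hold an elevated plateau for the rest of the hour. It should follow malonyl-CoA, with no appreciable contribution from the acetyl-CoA climb or the CoA dip. The ratio will rise by less than threefold, because the unbound sensor already fluoresces and binding is saturable, so converting it to concentration would require calibration.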